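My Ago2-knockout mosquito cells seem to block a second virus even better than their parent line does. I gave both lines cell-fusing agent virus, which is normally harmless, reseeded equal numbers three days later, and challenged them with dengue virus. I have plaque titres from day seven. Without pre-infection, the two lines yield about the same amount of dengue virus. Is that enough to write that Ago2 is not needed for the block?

Best answer: First measure whether both lines stay healthy with the first virus alone through day seven. Use microscopy and MTT, calculating 100 × infected signal / mock signal within each line.

Without RNA interference, a benign virus can become destructive, and dying cells yield little dengue virus. Equal seeding misses later damage, and your dengue-only controls never met the first virus.

Damage could therefore conceal the loss of a real, Ago2-dependent block. Until viability proves comparable, you cannot claim even "not needed". Report the role as unresolved, with damage the leading untested explanation.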